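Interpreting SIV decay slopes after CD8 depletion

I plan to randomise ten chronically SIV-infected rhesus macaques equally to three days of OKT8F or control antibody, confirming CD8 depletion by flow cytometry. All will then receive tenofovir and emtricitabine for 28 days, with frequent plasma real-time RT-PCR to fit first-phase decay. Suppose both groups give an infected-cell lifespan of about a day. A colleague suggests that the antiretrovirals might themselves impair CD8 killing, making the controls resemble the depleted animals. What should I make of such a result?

Your colleague's mechanism would act only in the controls, so it would not cancel between groups. However, it would have to remove most CD8 killing within a day or two, while the first phase is being measured. Tenofovir and emtricitabine are weak inhibitors of host polymerases, and existing effectors need no DNA synthesis to release perforin and granzymes. CD8 responses do contract as antigen falls, but mostly over weeks. I would consider this explanation unlikely.

The groups will also differ in more than killing. Depletion usually raises viraemia and CD4 activation, and can remove CD8-bearing NK cells. A higher starting load alone leaves the log slope unchanged, but residual infection or a still-rising load could flatten it. That would tend to make the depleted animals' cells look longer-lived, exaggerating a CD8 effect. To hide one, activation would have to accelerate cell death by almost exactly the amount lost through depletion, which is possible but needs a coincidence.

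The more important limit is what the slope sees. With reverse transcriptase inhibitors, cells already past the block continue to enter production, so the lifespan is an apparent one in both groups. Killing before virus production begins could reduce the number of producing cells while barely changing their decay, and non-lytic suppression could be similarly invisible.

I would therefore take the result as evidence that CD8 cells are not the main determinant of first-phase loss of productively infected cells, provided depletion persists through the fitted interval. If they supplied half the measured loss rate, the apparent lifespan should rise from roughly one day to two, whereas a small contribution could be missed. Drug-impaired killing is a poor explanation for the similarity. CD8 cells may still control SIV strongly by earlier killing or suppression, and any rise in viraemia between depletion and treatment would help show that.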